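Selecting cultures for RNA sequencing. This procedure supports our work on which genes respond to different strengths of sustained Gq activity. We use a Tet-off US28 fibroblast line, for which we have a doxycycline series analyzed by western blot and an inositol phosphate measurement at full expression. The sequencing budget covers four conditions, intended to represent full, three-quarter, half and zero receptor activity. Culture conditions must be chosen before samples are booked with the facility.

1. Choose doses by measured signaling. Cultures with full, three-quarter and half protein may signal almost identically, probably because the pathway is nearly saturated. Sequencing them could make responsive genes look insensitive.

2. Use receptor-negative cells for zero activity and assay background, because repressed cells can signal without a visible band.

3. Measure protein and inositol phosphates together at zero and 1–1000 pg/ml doxycycline. Quantify the protein fraction, R, against lysate dilutions, since the useful bands will be faint.

4. Divide counts by total incorporated label to correct for labeling differences, then calculate S = (treated − background)/(untreated − background).

5. Fit S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau signal. Find each target with R = SK/(1 + K − S). With K = 0.1, three-quarter activity needs about a fifth of the protein, and half activity needs just under a tenth.

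6. Confirm signaling at the selected doses before harvesting RNA, because that K is only a thinly supported starting estimate.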